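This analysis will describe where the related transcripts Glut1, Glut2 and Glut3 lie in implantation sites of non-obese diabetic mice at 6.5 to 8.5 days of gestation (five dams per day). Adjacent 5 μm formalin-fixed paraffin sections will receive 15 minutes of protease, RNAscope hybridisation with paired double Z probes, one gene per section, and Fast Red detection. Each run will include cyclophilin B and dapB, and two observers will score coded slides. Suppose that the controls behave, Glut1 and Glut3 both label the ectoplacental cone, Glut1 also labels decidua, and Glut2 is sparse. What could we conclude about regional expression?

Let's walk a section through the procedure and ask what else could make it red or leave it blank. Formalin holds RNA in place but also masks it, while paraffin processing and the usual heat retrieval fragment some of it. Probes tiled along a transcript tolerate that well. Protease opens the tissue, but it could overdigest the delicate embryo while underdigesting dense decidua. To create our pattern, that would need to cause a substantial regional loss of signal, which we would also see with cyclophilin B.

Next come the probes, which could in principle bind a related Glut transcript. However, amplification needs two Z probes bound side by side, and these genes differ enough to make that unlikely. We also have an internal check, since a Glut3 probe that recognised Glut1 should label the decidua too.

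Then we add Fast Red, which reports any active alkaline phosphatase, and mouse decidua is rich in that enzyme. Could this be our decidual Glut1? Paraffin processing and heating largely destroy the native activity, and any surviving enzyme would also colour the dapB, Glut2 and Glut3 sections. Clean dapB dismisses that explanation, along with maternal blood in the cone being mistaken for stain. Finally, alcohol during mounting can dissolve the red product, but good cyclophilin B signal tells us that it survived.

So we can take the pattern as it appears. At the stages examined in these mice, Glut1 and Glut3 transcripts share the ectoplacental cone, Glut1 extends into the decidua, and Glut2 is scarce in the sampled sections. Because each gene is on its own section, we have shown regional overlap, which does not establish expression in the same cells, protein abundance or glucose transport.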